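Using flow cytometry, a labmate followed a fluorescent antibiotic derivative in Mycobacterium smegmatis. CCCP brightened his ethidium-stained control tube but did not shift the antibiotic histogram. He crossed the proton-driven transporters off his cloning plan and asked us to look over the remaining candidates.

Those transporters belong back in the plan. Brighter ethidium does not guarantee that CCCP will expose export of a different molecule. This failure is thinly documented, so he should check it directly. Have him deplete each candidate, fix half the culture, and calculate depleted/undepleted fluorescence separately for live and fixed cells, after confirming that fixation stops transport. Brightening restricted to live cells favors efflux, while brightening in both points to an envelope defect. Restoring active protein should then dim the cells, and a similarly expressed inactive mutant should fail to do so.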